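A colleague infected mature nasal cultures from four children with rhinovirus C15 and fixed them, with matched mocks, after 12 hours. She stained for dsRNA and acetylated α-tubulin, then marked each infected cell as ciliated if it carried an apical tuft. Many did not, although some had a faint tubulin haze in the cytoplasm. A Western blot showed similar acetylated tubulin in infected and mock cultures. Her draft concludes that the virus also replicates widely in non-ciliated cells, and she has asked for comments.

The cytoplasmic haze in those tuftless cells is the telling observation. Rhinovirus C can redistribute tubulin away from the apex while a ciliated cell keeps expressing FOXJ1. Her supposedly non-ciliated cells may therefore be damaged ciliated cells. The blot does not exclude this, since tubulin can move without its total changing.

She should stain spare inserts for FOXJ1 alongside dsRNA, tubulin and nuclei, setting thresholds on the mocks. In full-depth stacks, she should trace each dsRNA signal to its own nucleus and call FOXJ1-positive cells ciliated whatever their surface looks like. Tubulin belongs in a separate record, as apical, dispersed or absent. Clearly tufted FOXJ1-negative cells count as ciliated with a flag, and only cells lacking both markers are non-ciliated. For each child, she should give ciliated infected cells over all scorable infected cells, next to the tuft-only fraction.

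Findings elsewhere are inconsistent, so she must verify this explanation. If FOXJ1-positive cells are tuftless more often among infected cells than among neighbors and mocks, damage is likelier than immaturity. Her conclusion should wait for that recount.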